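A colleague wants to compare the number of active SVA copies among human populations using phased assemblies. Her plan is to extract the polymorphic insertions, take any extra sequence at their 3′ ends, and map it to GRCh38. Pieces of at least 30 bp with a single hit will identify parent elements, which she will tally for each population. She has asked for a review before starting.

These filters discard real evidence of activity, because such transductions can be only 9 bp long and longer ones can match several loci. She should align short 3′ segments to candidate parents and their flanks, looking for the parent's target-site duplication. Multiple hits should be filtered by identity, then excluded as origins if followed by poly(A) or enclosed with an SVA in one duplication pair. An excluded copy may still be the active parent. Since nobody knows how often short calls are false, I recommend tallying each population both with and without them.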